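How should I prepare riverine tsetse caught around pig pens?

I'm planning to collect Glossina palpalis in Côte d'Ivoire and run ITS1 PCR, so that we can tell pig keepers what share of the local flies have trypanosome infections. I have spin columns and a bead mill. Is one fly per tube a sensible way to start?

PCR cannot tell a swallowed trypanosome from an established one. Hands-on experience with Kenyan tsetse is that an infected meal can leave abdomens positive for up to eight days, and heads for roughly one. That could inflate a whole-fly count in your species too, so test some heads, with proboscis attached, alongside their own abdomens, noting visible blood meals. If abdomen-only positives are common regardless of feeding, dissect fresh midguts. If they cluster in fed flies while head positives don't, screen the remaining flies by head plus proboscis and report the share with detectable parasite DNA.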